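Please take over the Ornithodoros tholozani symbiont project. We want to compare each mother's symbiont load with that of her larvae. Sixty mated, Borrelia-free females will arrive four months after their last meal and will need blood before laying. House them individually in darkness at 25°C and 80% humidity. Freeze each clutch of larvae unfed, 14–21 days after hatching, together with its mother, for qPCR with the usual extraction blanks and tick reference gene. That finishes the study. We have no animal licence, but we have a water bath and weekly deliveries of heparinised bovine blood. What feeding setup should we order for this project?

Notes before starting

The first thing to count is how many stages I actually have to feed. The mothers need a meal to lay, and the larvae are frozen unfed, so there is no colony to maintain. Some Ornithodoros species moult to nymphs without a larval meal, which would upset the sampling date, but tholozani larvae need blood to advance. They should still be larvae at two to three weeks, and should tolerate that fast at 80% humidity.

Would the adults need an elaborate attachment system? These are soft ticks that generally engorge within an hour or so. The reinforced silicone membranes, repeated blood changes and antimicrobials used to keep hard ticks attached for days would buy me nothing. Thinly stretched Parafilm over warm blood should do, and four months without food is well within this species' endurance. If anything, it should make them willing feeders.

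The blood itself could matter because symbiont load is the measurement. Heparinised bovine blood is a reasonable diet for membrane-fed soft ticks, and such short sessions need no antibiotics that might disturb the bacteria. Heparin can inhibit PCR, but the mothers will be sampled weeks after feeding, their DNA will be extracted, and the tick reference gene should reveal substantial inhibition. I see no reason to change supplier or anticoagulant. Weekly deliveries also let me schedule feeding while the blood is fresh.

Some females may refuse or be slow to lay, which risks fewer pairs or a longer wait. That does not call for different equipment, and individual housing already keeps each mother matched to her clutch.

I will order simple feeding chambers with mesh lids, Parafilm, shallow blood reservoirs and a rack to hold them in our water bath at about 37°C, then feed the females individually in the dark. Any that refuse can have another try with the next delivery. I fully expect this modest setup to carry the whole project, with no live host required.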